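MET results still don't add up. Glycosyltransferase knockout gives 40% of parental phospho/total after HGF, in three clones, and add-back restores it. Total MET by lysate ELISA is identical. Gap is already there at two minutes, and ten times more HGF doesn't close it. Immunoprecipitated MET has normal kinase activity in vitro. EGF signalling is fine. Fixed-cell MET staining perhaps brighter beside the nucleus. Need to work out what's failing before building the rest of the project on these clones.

The likeliest failure is delivery of MET to the cell surface. Altered glycosylation could hold it in the ER or Golgi, where it counts in the total ELISA and retains kinase activity but never meets HGF. That fits the immediate gap, the plateau that extra ligand can't lift, and the perinuclear staining. Three clones plus rescue make a clonal artefact very unlikely.

Measure surface MET in unstimulated parental, knockout and add-back cells. Quickest is flow cytometry on live cells, detached with EDTA and stained on ice with an ectodomain antibody. Because glycans can affect antibody binding, confirm by surface biotinylation (0.5 mg/mL sulfo-NHS-SS-biotin, 30 minutes on ice), blotting with a cytoplasmic-tail antibody and using a cytosolic protein to check for leakage. Surface MET near 40% of parental would account for the whole defect.

Alongside, run a reducing blot. More 170 kDa precursor relative to the 145 kDa mature beta chain indicates impaired maturation, although both may shift in the knockout. Costaining with calnexin and GM130 will help locate the pool. Endo H is useful too, provided your enzyme isn't itself needed for glycans to become resistant. Normal cleavage with low surface levels would point towards late trafficking or recycling.

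If surface MET is normal, first check that the surface pool is cleaved. The next candidate is receptor that arrives but can't bind HGF or dimerise productively, which labelled HGF binding on ice and crosslinking would separate. A modest affinity loss is unlikely, since extra HGF should overcome it. If your enzyme builds heparan sulfate, also test whether added heparin restores the response.

The clones look sound to build on, but hold off calling this a signalling defect until you have normalised phospho-MET to surface MET. Normal EGF signalling doesn't establish that the effect is specific to MET, so check IGF1R, another glycosylated, furin-cleaved receptor, before framing the project that way.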